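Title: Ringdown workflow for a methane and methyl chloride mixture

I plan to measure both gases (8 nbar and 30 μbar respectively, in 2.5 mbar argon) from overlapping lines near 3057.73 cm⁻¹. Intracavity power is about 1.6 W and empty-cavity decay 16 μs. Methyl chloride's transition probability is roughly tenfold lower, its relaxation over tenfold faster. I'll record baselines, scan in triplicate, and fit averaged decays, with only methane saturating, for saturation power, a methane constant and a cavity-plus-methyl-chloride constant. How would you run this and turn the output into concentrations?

The separation works because methane's absorption is partly bleached early in each decay and recovers as the light fades, while unsaturated losses give a constant decay rate.

Could methyl chloride also saturate and be counted as methane? Saturation power rises with relaxation rate and falls with transition probability, so its value should be at least roughly a hundred times methane's. With methane moderately saturated, methyl chloride loses only around a percent of its absorption or less. Its higher pressure is largely offset by its weaker transition and a population spread over many more rotational states. For comparable line absorptions, treating it as linear is reasonable.

Record argon-only baselines across the scan, expecting a decay rate near 6.25 × 10⁴ s⁻¹. Then run the three mixture scans at constant temperature and pressure, triggering at the same intracavity power so that averaged decays share one shape. Record each into its unsaturated tail. Fit the total rate as the cavity-plus-methyl-chloride constant plus the methane constant multiplied by a saturation function appropriate to your beam profile and line broadening.

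Divide the methane constant by the speed of light to get its absorption coefficient. For methyl chloride, subtract the baseline rate first, then divide likewise. Integrate each line over wavenumber and divide by its line strength at your temperature to get number density N. The partial pressures are then NkT, and dividing by total pressure, about 2.53 mbar, should give roughly 3.2 ppm methane and 1.2% methyl chloride.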